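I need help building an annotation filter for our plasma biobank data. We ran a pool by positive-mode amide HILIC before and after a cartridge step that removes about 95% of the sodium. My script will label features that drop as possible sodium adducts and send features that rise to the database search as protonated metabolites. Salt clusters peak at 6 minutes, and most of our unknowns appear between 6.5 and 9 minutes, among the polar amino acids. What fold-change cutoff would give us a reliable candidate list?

Your unknowns elute just after sodium, where desalting can enlarge [M+2Na−H]⁺ peaks of polar amino acids. Relief from suppression probably outweighs the reduced sodium supply. Your filter would therefore pass adducts as new metabolites at any sensible cutoff, catching mainly those of early, less polar amino acids.

Instead, pair co-eluting features with matching peak shapes that lie 43.964 above a protonated ion in m/z, and annotate them as probable disodium adducts whichever way they move. Evidence for the rise is limited, so check known glutamine and serine adducts in both runs first.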